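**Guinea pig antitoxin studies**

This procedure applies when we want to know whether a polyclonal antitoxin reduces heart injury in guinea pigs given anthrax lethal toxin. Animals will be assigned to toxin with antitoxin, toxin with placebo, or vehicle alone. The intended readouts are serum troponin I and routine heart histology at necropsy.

1. Schedule blood collection by time since dosing. Some toxin-treated mice have high troponin while outwardly healthy, yet can read normal once ill, with damaged hearts. That is a reason to check guinea pigs before trusting necropsy serum.
2. Run a small placebo-arm pilot, logging when signs start. Even in mice, laboratories differ over whether troponin drops after 36 h.
3. Draw blood near 24 and 48 h, ideally also at 6–8 h, to allow for an early or a late peak. Move earlier if illness comes sooner.
4. Match vehicle controls for hour and technique, using a vein where possible. Puncturing the heart can falsely raise troponin. Terminal collections need one group per time.
5. Consider preserving heart tissue in 4% paraformaldehyde/2.5% glutaraldehyde for electron microscopy, because ordinary sections may miss injury.
6. Set the antitoxin comparison from the pilot. Use the early draw if the rise is short-lived. Retain both draws if troponin is elevated at 48 h, and add 72 h, within humane limits, if it is still increasing.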